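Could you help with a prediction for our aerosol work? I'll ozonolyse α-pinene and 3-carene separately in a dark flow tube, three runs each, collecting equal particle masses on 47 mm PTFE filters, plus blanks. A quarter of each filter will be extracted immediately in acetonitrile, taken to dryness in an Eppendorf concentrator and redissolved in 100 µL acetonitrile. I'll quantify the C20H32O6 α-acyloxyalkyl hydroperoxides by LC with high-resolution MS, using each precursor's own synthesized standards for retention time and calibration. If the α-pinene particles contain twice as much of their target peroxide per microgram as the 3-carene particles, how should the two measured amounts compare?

The α-pinene samples should give about twice the measured amount of the 3-carene samples, within the scatter of your three runs.

You are collecting equal particle masses, extracting the same fraction of each filter and finishing in the same volume, so a twofold difference per microgram becomes a twofold difference in the vial. Calibrating each target against its own standard accounts for the isomers ionising differently.

The step worth considering is evaporation to dryness, since hydroperoxides are labile. To change the ratio, though, it would have to affect one target much more than the other. These C20 compounds are far too involatile to evaporate appreciably, and their main decomposition routes are favoured by water and other protic solvents, which prompt extraction in acetonitrile largely avoids. Making more of them requires Criegee intermediates, which are long gone by then. Any modest loss should also be similar for two isomers with the same functional groups handled identically. That could lower both absolute amounts somewhat while leaving the ratio close to 2:1.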